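Many procedures work best at moderate intensity and deteriorate when pushed further. Oilseed membranes convert the lipid lysophosphatidylcholine mainly into phosphatidylcholine when given roughly natural amounts. A large excess reportedly yields mostly free fatty acid instead, for unknown reasons, and hides the conversion being sought.

Likewise, a short, water-attracting polymer coat can protect a hydrogel implant from scarring, whereas a thick one can provoke more scar than none, probably because prolonged chain growth roughens the surface. The cases share an optimum, though no known mechanism.

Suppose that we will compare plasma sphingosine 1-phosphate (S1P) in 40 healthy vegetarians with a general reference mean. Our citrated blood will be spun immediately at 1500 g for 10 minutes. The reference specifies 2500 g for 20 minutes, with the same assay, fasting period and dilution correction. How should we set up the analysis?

One separation is more forceful, and greater force need not give a cleaner product. Spinning removes S1P-rich platelets, but prolonged packing possibly releases S1P from erythrocytes, an unwanted effect comparable to the coating's roughness. A protocol difference could therefore make vegetarians seem low.

In citrate plasma, 2000 g or more for 20 minutes can raise S1P slightly. However, laboratories differ, and some leave many platelets after moderate spins. Expect our protocol to read lower only once counts confirm their removal. Split several donors' fresh blood between protocols, calculate exp(mean(ln(new/reference))) with a confidence interval, and multiply the reference mean by it. Compare the vegetarians with that adjusted mean, carrying its uncertainty forward.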